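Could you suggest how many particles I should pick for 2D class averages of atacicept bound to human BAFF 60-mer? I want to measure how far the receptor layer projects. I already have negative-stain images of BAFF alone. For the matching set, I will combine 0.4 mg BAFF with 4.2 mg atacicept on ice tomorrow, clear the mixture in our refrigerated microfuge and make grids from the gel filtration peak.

Keep the pellet from that cold spin and dissolve it in buffer at room temperature. This complex can precipitate almost completely on ice, so the supernatant may give you no particles to pick. Although the solid looks permanently crosslinked, warming releases intact, coated 60-mers. Confirm this by chilling and rewarming a few microlitres. Then run gel filtration with the column, buffer and collector at room temperature, and keep the early peak off ice. Decide on particle numbers once a screening grid shows separate particles larger than your bare BAFF.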